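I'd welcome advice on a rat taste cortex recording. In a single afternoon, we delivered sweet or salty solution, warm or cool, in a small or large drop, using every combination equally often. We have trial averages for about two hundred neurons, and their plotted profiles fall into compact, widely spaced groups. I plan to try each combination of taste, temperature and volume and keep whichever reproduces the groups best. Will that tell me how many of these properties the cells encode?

Yes, go ahead. The best match tends to miss variables when they are correlated or when pooling sessions blurs their clusters together. Your balanced design makes the properties uncorrelated, and one afternoon's recording has given you distinct groups, so there is little to merge. Centre and normalise profiles and candidates, mirror the profiles, and run spherical k-means at several cluster counts. For each subset, assign cells to the nearest signed property and calculate adjusted mutual information with the clusters. Jackknife the maximum for stability, then report that subset and its size.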